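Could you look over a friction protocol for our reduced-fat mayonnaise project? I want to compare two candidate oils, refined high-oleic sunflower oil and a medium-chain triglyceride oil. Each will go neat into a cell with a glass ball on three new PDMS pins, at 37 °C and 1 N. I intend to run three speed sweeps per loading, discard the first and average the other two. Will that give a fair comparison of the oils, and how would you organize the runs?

Yes, that is a fair way to compare them. Discarding the first sweep causes trouble with some thickened mayonnaises, where friction can keep falling on one loading, proportionally more in the reduced-fat product. The later sweeps can then hide most of a real difference, perhaps because the emulsion breaks down or its stabilizers coat the surfaces.

You are loading neat oils, which are stable single-phase lubricants under these conditions. They have no droplets, protein or thickener. For such liquids on new surfaces, it is right to treat the first sweep as running-in. The following is a reasonable schedule, which you can adapt to your instrument.

1. Allow three sets of new pins per oil, with four loadings on each set. Keep each set to one oil to avoid carryover.
2. Load the same amount every time, enough to cover the contacts, and bring the cell to 37 °C and 1 N.
3. Wait 5 min, then increase the speed logarithmically, using the same range for both oils. Repeat the wait and sweep twice on that loading.
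4. Clean the ball, holder and pins with water and ethanol, and dry them before reloading.
5. Save the raw files and leave sweep one out of the calculation. Overlay sweeps two and three as a routine check that the contact has settled. If new pins need longer, extend the running-in equally for both oils.
6. Average the two retained sweeps at each speed, so that each loading contributes a single curve.
7. Average those curves within each pin set, then compare the difference between the oils with the scatter between sets.

The result will describe the oils themselves, and the finished mayonnaises will need their own measurements. For this comparison, go ahead with discarding the first sweep and averaging the other two.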